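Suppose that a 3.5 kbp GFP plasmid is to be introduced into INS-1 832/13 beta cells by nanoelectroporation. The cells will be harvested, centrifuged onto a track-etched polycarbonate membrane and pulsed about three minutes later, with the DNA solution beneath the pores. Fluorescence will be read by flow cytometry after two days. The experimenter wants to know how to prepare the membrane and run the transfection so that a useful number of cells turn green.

The most important preparation is an alumina coating. Although centrifugation brings cells to the pores, it does not make the surface irrelevant. Freshly spun INS-1 cells receive very little plasmid through bare, polyvinylpyrrolidone (PVP)-coated or even fibronectin-coated polycarbonate, and dramatically more through alumina-coated membranes. The benefit comes from the surface itself rather than from narrower pores. Better early adhesion is one possible explanation, and easier passage of DNA is another.

Begin with a PVP-coated membrane having 200 nm nominal pores and about 0.6% porosity. Larger, 300 nm pores transfect fewer cells and kill more. Add about 12 nm of alumina by atomic layer deposition at 90 °C. Spin the cells onto it at 200g for one minute, then set it on 0.2 mg/ml plasmid in Milli-Q water. With the electrodes 0.5 mm apart, give two 40-second trains of 28 V, 200 µs pulses at 40 Hz.

Expect fewer cells at 48 hours than in an untreated culture. Report the absolute cell count together with the percentage expressing GFP.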